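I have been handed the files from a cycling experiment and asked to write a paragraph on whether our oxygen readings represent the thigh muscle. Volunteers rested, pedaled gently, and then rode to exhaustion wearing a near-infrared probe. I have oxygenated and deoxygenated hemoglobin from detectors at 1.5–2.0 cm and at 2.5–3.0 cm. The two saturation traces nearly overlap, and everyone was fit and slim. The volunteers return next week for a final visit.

What would those traces look like if fat were contributing heavily? They could still overlap. The calculation uses the slope of log amplitude against distance, so a thin absorber such as skin pigment, which mostly moves the intercept, drops out. But a few millimeters of fat lie within the volume that both pairs sample. Fat has about the same saturation as muscle at rest and changes less with effort, so it could shrink both falls together.

I therefore need something the files lack, which is adipose thickness at the probe site. I will measure it next week in every volunteer, however slim.

Meanwhile, I can calculate total hemoglobin for each pair as HbT = HbO + HbR, adding the oxygenated and deoxygenated signals, which include myoglobin. Saturation is SmO2 = 100 × HbO/HbT. Each person's fall will be the gentle pedaling value minus the exhaustion value. I will avoid rest as a baseline because starting to pedal may change both tissue geometry and blood flow.

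I can also calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive result would suggest layers that the saturations conceal.

My paragraph will depend chiefly on the last step. For each pair, I will plot and fit fall = a + b × thickness and report b with its confidence interval. A negative b supports dilution, though I must check whether sex or fitness explains it. If the line is flat, I may simply have too few people or too little spread in thickness.

For now, I can write only that the choice between these separations made little difference and that fat's contribution is unknown. If falls shrink with thickness, I will call them probably attenuated and account for thickness in comparisons. The evidence for this effect is limited and correlational, and without a muscle-only reference I cannot offer a correction factor.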